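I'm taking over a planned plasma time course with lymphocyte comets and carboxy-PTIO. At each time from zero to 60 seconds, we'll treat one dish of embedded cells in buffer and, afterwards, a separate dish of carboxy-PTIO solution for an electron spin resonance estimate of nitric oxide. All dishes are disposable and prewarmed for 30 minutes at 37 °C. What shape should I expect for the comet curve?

Seeing that reagent beside that assay makes me ask whether a chemical brought in to explain damage could be causing some. Incubated with lymphocytes, carboxy-PTIO can give a curve that starts high and never moves, even though it protects naked DNA. Not every laboratory or cell type shows harm, which is why cells receiving it need an unexposed check.

But it has to reach the cells to hurt them, and here it stays in its own dish. My lymphocytes meet only agarose, buffer and plasma, so a scavenger-only slide would control for a treatment that none of them gets.

I expect the ordinary shape: low at zero, rising with exposure if the dose is sufficient, and levelling off if the assay saturates. I'll run the series as written and read increases over baseline as damage from the exposure.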